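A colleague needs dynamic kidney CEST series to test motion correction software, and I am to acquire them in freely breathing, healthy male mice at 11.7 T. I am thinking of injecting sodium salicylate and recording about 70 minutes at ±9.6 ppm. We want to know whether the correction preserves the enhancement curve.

A rushed test could blame the software for a ragged curve that really reflects weak enhancement. Sodium salicylate would give me only about a third of the kidney contrast available from aspirin DL-lysine at 100 µL of 300 mM intravenously. Aspirin needs converting before it shows, yet its curve rises sooner and still tops out at 30–40 minutes, so my scan needn't be longer.

That is a heavy dose with uncertain tolerability, so I will monitor for toxicity. I will record a baseline for subtraction and inject aspirin DL-lysine.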